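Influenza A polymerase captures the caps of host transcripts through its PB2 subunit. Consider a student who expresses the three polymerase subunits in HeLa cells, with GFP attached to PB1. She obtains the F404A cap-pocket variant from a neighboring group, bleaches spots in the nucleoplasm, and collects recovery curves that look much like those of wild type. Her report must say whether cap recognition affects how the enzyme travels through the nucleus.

An unchanged curve is informative only when the targeted activity has really been removed. F404A is described as defective in cap binding, yet in some hands it supports full cap-dependent reporter expression. The disagreement is unexplained. The student should therefore compare her construct with wild type for both transcription and direct binding, for example by capture on cap-analog resin. A reporter alone is indirect.

She must also establish that other contacts survive. She purifies complexes through PB1, blots for PA, PB2 and endogenous serine-5-phosphorylated RNA polymerase II (Pol II), and divides the Pol II signal by recovered complex across replicates.

Simply switching to F363A would mislead her. That variant makes normal trimers but associates poorly with Pol II, so its approximately fourfold greater mobility does not isolate cap binding. F404A generally preserves both the association and normal movement, although this needs rechecking in HeLa cells.

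If her construct remains active, H357A/E361A is a candidate replacement whose Pol II binding and mobility still need testing. Normal recovery in a fully validated mutant would suggest that cap binding contributes little to bulk mobility.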